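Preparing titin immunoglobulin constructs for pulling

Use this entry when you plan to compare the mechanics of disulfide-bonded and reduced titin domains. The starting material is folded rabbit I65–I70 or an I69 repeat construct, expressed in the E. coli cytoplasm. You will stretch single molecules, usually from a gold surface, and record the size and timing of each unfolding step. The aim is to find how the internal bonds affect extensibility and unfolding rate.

Oxidize these constructs with copper and peroxide together from the outset. The buried cysteines of I65–I70 form few disulfides in peroxide alone, even after three days, and two weeks of cold storage will not help.

1. Put the affinity-purified protein in buffer without reductants or chelators such as EDTA. This is a standard precaution against reversing the oxidation or tying up the metal.
2. Add 1 mM CuCl₂ and 0.3% hydrogen peroxide and leave overnight. This step matters most. Keep I65–I70 at room temperature, where most domains form bonds. Keep I69 constructs at 4 °C, since they oxidize more readily and convert almost completely in the cold. Copper and warming together raise the I65–I70 yield, but the share due to each is unclear.
3. If gold attachment requires free terminal cysteines, apply 20 mM TCEP for 30–60 minutes on ice. The I69 bond withstands this, although other domains may lose some of theirs.
4. Run size exclusion to remove the reagents. Check intact mass and aggregation, because copper with peroxide can harm protein.
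5. Pull at about 170 pN for long enough to unfold reduced domains too, so that the count is fair. Score the fraction of steps that are shortened. I69 extends about 6 nm when oxidized and 26 nm when reduced. Exclude its delayed steps near 4 and 17 nm, which come from disulfide rearrangement.
6. Use freshly purified, untreated protein as the reduced sample, since it is already in that state.

Expect no detectable bond between strands F and G, and remember that the pairings may differ from those in muscle.

The recipe is not established for other proteins. For those, compare untreated, peroxide-only and copper-plus-peroxide aliquots after one night at the same temperature and identical cleanup. Skip copper if either of the first two is sufficiently oxidized, and otherwise keep it if it improves the yield.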